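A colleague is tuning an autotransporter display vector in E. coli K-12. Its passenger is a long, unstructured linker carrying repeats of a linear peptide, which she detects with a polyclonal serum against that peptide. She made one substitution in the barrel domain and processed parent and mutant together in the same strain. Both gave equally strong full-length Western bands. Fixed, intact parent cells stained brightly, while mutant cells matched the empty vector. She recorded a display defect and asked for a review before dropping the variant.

The passenger is an unstructured chain of repeated linear epitopes, and it is identical in both constructs. That settles how much weight the staining can bear.

Dark cells with a normal Western band can mislead when the passenger is a folded protein. Even a polyclonal serum may depend on a few epitopes accessible after fixation, and one substitution can apparently shift the fold enough to hide them. The protein then sits on the surface unseen, while denaturation restores its detection on a blot. Such a mutant needs protease shaving or staining for a separate tag before anyone calls it defective.

Here the passenger has no fold to shift, and the substitution leaves every epitope untouched. The peptide repeats already do the job that an added tag would do. The bright parent shows that they survive fixation and are accessible in this strain, and the matching bands exclude poor expression.

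Her reading is sound. She should keep the entry as a display defect, drop the variant and continue with the parent vector.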